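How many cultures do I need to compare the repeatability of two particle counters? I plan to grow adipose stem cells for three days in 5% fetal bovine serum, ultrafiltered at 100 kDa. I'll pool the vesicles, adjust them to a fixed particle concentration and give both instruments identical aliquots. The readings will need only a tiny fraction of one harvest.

**Best answer:** Leftover bovine particles are the usual objection, but both counters will see the same mixture.

More interesting is that you're sieving the cells' food, which removes useful molecules along with contaminants. A 100 kDa membrane takes out most serum protein and much growth factor activity, so stem cells can divide slowly and yield fewer vesicles while remaining viable. Someone measuring yield should start with PEG precipitation, which keeps about four times the protein.

To mislead you, though, culture performance would have to enter the comparison. Your concentration is set after harvest, with material to spare, so a sluggish culture favours neither instrument.

Keep your serum and make one pool. Put the replication into the measurements, perhaps ten aliquots per counter over several days, and compare coefficients of variation.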